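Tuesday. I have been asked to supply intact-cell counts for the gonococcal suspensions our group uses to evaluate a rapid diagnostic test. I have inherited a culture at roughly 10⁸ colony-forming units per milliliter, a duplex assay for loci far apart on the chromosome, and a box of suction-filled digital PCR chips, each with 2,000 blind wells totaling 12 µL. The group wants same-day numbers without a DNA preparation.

I recognize a cell only if its two loci land together, so it has to reach its well whole. My habit would be to combine everything in a tube, but gonococci can lyse in alkaline PCR reagents. I would lose cells and gain apparent free DNA. Could I add them last and move fast? They would still be exposed, just for less time. I need them confined before any reagent touches them.

I will therefore dilute a thousandfold in fresh Graver-Wade and pull in 2.5 µL by itself. Then come 8 µL of PCR mix, including 5 µL of 2x master mix, and oil straight afterward. The program will start with 10 minutes at 95°C.

From the fractions negative for A, for B and for both, I get cells per well as ln[q0/(qA × qB)]. I multiply by the well count and by 1,000, then divide by the suspension volume those wells received.

I do not know how much this gains over very quick premixing, so I will run that too and plate a dilution series.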